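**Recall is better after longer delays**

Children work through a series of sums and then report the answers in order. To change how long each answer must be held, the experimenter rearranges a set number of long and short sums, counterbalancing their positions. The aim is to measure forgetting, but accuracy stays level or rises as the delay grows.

Check which sums produced the delayed answers. A fixed mix gives short-sum answers more long sums to wait through. Those answers are also easier for children to remember than multi-step answers, so their advantage can cancel forgetting despite counterbalancing.

Count a recall as correct if it matches what the child originally said. Compare delays only among answers sharing both serial position and own sum length, discarding unmatched contrasts. Estimate the length cost separately by comparing long-sum and short-sum answers at equal position and delay. In future lists, choose every length independently.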